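Culturing a crushed lymph node is meant to reveal how many live bacteria have reached its immune tissue. Unfortunately, the node's wrapping and attached vessels go into the grinder too. Bacteria stranded there grow perfectly good colonies, and the estimate of entry rises.

Cell biologists can be similarly fooled when delivering a reporter gene to a sheet of cells. The few that light up may be strays perched on top, which a flattened image places within the sheet. Neither method distinguishes belonging from being next door. Computer experiments invite the same confusion.

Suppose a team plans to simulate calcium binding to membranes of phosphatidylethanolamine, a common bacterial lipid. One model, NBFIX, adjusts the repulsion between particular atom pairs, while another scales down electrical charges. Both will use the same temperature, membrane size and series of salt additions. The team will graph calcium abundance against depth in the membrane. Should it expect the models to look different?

Depth is another coarse address, shared by things that are attached and things that aren't. Water penetrates a membrane's surface, so ions still wrapped in water can sit level with ions gripping lipids. Like the stranded bacteria and perched cells, they swell the apparent count.

The graphs could thus look reassuringly alike even if binding differs. This happens with the related lipid phosphatidylcholine, where NBFIX suppresses direct contact and binds far fewer ions, yet can leave the depth profile similar. For phosphatidylethanolamine, that is only a suspicion.

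To settle it, the team should count ions within 0.325 nanometres of any phosphate or carbonyl oxygen, after checking that this distance encloses the first shell of contacts in each model. It should plot that count per lipid against the calcium concentration far from the membrane. If phosphatidylserine joins the mixture, its carboxylate oxygens count too, and either model might bind more.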